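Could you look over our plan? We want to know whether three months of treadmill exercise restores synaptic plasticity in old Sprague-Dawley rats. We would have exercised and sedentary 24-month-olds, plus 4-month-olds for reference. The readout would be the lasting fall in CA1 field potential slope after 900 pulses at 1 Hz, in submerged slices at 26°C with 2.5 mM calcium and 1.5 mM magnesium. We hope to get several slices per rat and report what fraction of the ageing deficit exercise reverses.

Most people would rest the slices for an hour, record until evening and average each group. Here that could manufacture a rescue or bury one. Long-term depression is absent 1–3 hours after slicing. At 3–5 hours, aged slices reach roughly half the adult level or less, but by 5–7 hours the gap largely closes without any treatment. Exercised slices that happened to be stimulated later would therefore look restored.

Organise the experiment around the clock instead.

1. Log each dissection as time zero, and note when every train begins.
2. Record all three groups at 3–5 hours and again, using fresh slices, at 5–7 hours.
3. Balance start times across groups inside each window.
4. Analyse the windows separately, with the rat as the experimental unit.

Calculate the fraction reversed as (exercised − sedentary) / (adult − sedentary), using mean percentage depression at 3–5 hours, and label it with that window. For 5–7 hours, where the denominator will be small, report the three group means and their differences instead.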